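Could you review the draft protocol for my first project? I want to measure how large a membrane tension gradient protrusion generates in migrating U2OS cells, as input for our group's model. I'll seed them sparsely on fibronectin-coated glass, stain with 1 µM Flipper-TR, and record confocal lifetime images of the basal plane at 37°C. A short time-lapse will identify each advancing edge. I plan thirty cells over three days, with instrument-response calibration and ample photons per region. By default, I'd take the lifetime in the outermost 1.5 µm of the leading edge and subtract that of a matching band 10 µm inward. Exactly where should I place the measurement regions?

The model needs the gradient that protrusion generates. Subtracting the inner band from the edge gives me that only if lifetime tracks tension and the difference would be zero without protrusion. Calibration and ample photons take care of fitting precision, 1.5 µm is comfortably resolvable, and thirty cells over three days is reasonable replication. None of those establishes the zero.

Could a stationary edge give the same signal? Flipper-TR reports lipid packing, which depends on composition as well as tension, and an adherent cell's margin differs from its interior in adhesion, cortical attachment and membrane traffic. Geometry matters too. A lamellipodium is only about 200 nm thick, so a basal confocal section includes both its upper and lower membranes. Ten micrometers inward, the upper membrane may be partly out of focus, while labeled endosomes may contribute shorter lifetimes. I could therefore get a reproducible edge-to-interior difference from an edge that isn't advancing at all, and shifting the inner band a few micrometers wouldn't remove it.

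So I need the same subtraction where protrusion is absent. The planned time-lapse can already identify stationary edges in the same cells, with the same staining. I'd avoid the retracting rear and thick, concave flanks, which have their own mechanics, and look for flat, spread, paused segments. If tension spreads to those segments from the front, the comparison will capture only the local excess associated with protrusion, which is how I'd describe it to the modelers.

With leading-edge regions alone, there is a substantial risk of attributing an ordinary edge gradient to protrusion. I'd keep the outer 1.5 µm band and its partner 10 µm inward, place an identical pair at a stationary edge of each cell, and report the advancing difference minus the stationary difference. I'd leave that result in nanoseconds unless there is a tension calibration for these cells.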